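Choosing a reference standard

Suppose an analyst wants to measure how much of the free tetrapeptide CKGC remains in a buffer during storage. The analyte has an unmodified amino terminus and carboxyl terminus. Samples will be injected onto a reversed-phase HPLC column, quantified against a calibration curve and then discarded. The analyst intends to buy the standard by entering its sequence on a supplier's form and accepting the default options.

A standard should be chemically identical to the analyte. Suppliers usually leave both ends free unless told otherwise, so the default order is correct here.

The same order would deserve a second look if the aim were to keep cells alive. CKGC shields at least one line of human T cells from Fas-triggered apoptosis when it is N-acetylated, C-amidated and pretreated with dithiothreitol, whereas severe cell damage has been reported for the uncapped peptide. For such work, one specifies the caps, verifies them on the certificate, and tests any uncapped stock alone for toxicity.

In this assay, however, the free peptide is the substance being measured, and nothing reaches a living cell. Capping would change its mass, charge and retention, making it an unsuitable standard.

The ordinary procedure therefore applies. Confirm identity and net peptide content, prepare dilutions freshly because thiols oxidise, and plot peak area against concentration over the expected range. The analyst should order the unmodified peptide and calibrate with it.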